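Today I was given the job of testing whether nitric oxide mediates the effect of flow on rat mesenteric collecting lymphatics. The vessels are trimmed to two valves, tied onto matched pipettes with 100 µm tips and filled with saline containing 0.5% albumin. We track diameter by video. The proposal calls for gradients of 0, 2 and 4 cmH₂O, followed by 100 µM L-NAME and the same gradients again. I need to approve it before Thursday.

These segments have only two valves, which is what makes the proposal workable. Trouble arises with three or four, where the added resistance probably keeps shear too low and healthy vessels seldom respond in ordinary albumin saline. Those preparations often need luminal L-arginine, which competes with L-NAME and forces blockade into separate vessels. Short segments usually respond unaided, so I can keep our perfusate and use each vessel as its own control.

I will approve it as written. After 45–60 minutes at 37°C and 3 cmH₂O, I will record in albumin-free superfusate at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, for two minutes apiece. I expect frequency to fall by roughly half in most vessels, though that is only a guide until I see our own traces. Amplitude must return to at least 75% of baseline within ten minutes at 3/3. L-NAME then goes into the bath for 20–30 minutes before the second run. Comparing each run with its own zero-gradient baseline will show how much of the inhibition depends on nitric oxide synthesis.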